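A competition pull-down is meant to reveal whether a compound stops two proteins from binding. One protein sits on beads and captures the other. Some inhibitors stick to those beads and appear ineffective, possibly because less compound remains in solution.

Vesicle-loading assays have a related weakness. RNA intended for bead-held vesicles also coats the beads, making loaded and unloaded samples look alike. In each, binding to the support conceals a real effect.

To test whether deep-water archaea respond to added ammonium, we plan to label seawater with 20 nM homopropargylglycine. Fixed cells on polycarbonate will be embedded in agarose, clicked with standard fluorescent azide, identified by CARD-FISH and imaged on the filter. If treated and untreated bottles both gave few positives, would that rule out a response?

Notice that a dilute reagent encounters a large surface, where numerous weak attractions can retain it through washing.

| Bead assays | This experiment |
|---|---|
| Beads | Agarose |
| Inhibitor or RNA | Possibly dye |
| Hidden inhibition or loading | Hidden protein synthesis |

The RNA case is closer, because the solid enters the measurement. Embedding before clicking about doubles background, so both active fractions would read low. A weak response could go unseen and cannot be excluded.

Repeat with unembedded wedges, clicking for 30 minutes in 5–10 µM picolyl azide. Learn this reagent choice separately: standard azide reacts less efficiently and detects about half as many cells. Wash three times before embedding in 0.1% agarose and hybridising, and verify in a pilot that cells and signal remain. Transfer to slides coated with 3% gelatine for roughly threefold lower background, then compare the treatments.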